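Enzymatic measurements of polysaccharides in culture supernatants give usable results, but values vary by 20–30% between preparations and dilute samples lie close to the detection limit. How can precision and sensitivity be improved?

I would concentrate and desalt the samples by one standardised procedure, then calibrate with standards taken through that same procedure. Variable recovery and residual salt are the likeliest sources of scatter, and this tackles sensitivity too. To confirm where the error arises, split one supernatant into four preparations and assay each in triplicate. Disagreement between preparations implicates the workup, while disagreement between wells implicates pipetting or detection. If both agree, look to day-to-day calibration or the cultures, and normalise to cell count at a consistent growth stage.

Remove cells gently, since breakage releases storage glycans. Concentrate 10 to 20 times by ultrafiltration, using prerinsed membranes with a cutoff well below the polymer size, typically 3 kDa, or 1 kDa for laminarin. Wash three times with assay buffer, rinse the membrane to recover adhering material, and weigh the final volume. Dialysis followed by freeze-drying is easier for large batches, while anion exchange suits sulfated glycans in large volumes. Spike a duplicate before processing and aim for consistent recovery above about 80%.

Next, make sure digestion reaches a plateau, because an endpoint tolerates small differences in enzyme activity. Doubling the enzyme or time should give no further product. Use single-use enzyme aliquots, a master mix and pipetting volumes of at least 10 µL. Include no-enzyme blanks for each sample, an enzyme-only blank and a frozen pooled control on every plate. Heat colour reactions in sealed tubes or a thermocycler for uniform timing and little evaporation.

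For more sensitivity, replace DNS with PAHBAH, or try the BCA reducing sugar assay if protein background is low. Adding an exo-enzyme to convert oligosaccharides to monomers multiplies the signal. If the product is glucose, fluorescent glucose oxidase detection is very sensitive, and HPAEC-PAD is the best fallback when background dominates.

Around 10% variation is a realistic target. Estimate your quantification limit as ten standard deviations of full procedural blanks, and concentrate anything below it further.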